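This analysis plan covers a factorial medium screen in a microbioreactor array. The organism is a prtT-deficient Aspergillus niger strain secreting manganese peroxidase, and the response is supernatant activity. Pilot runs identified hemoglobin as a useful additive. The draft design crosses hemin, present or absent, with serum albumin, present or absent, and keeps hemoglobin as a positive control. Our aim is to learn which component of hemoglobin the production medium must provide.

The protein factor will be expanded to four levels: none, albumin, 5 g/L soy protein and 7.5 g/L skim milk. Albumin alone would understate what protein can do, leaving a remainder easily credited to heme. Soy and milk lack heme but can perform as well as hemoglobin, despite the loss of prtT.

Each level will be run with and without newly prepared hemin. Soy and milk stocks will be autoclaved, and hemoglobin will be filtered and matched for protein dose. Replicate cultures will share 5 g/L casamino acids, 25 °C and a starting pH of 4.5, with sampling every 24 hours to 96 hours.

The primary estimate will be the share of hemoglobin's gain recovered without hemin, (protein − no additive)/(hemoglobin − no additive), from simultaneous blank-corrected readings. We will report it separately for each protein, because pooling would let albumin dilute the effect. A share of about one or above will indicate that supplied heme is unnecessary.

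Hemin may have no effect, but published experience is inconsistent. We will check its contribution at every protein level in this instrument before dropping it.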